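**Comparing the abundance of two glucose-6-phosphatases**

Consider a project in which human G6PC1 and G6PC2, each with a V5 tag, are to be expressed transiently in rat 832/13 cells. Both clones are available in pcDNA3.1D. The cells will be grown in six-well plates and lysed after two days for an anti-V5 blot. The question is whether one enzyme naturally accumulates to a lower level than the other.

Move both coding sequences into pJPA5, leaving their tags unchanged. Although a common backbone looks like a fair test, it can restrict one protein far more than its relative. From pcDNA3.1D, human G6PC2 accumulates much less than G6PC1 in these cells. In pJPA5, which also uses a CMV promoter, G6PC2 rises greatly and G6PC1 modestly, and their levels end up roughly equal. The original clones alone would therefore invite you to blame G6PC2 for a gap that depends on the construct.

The reason is unsettled. Extra 5′ untranslated and linker sequence in pJPA5 may favor G6PC2, or the vector may just be stronger while G6PC1 is already near the most the cells can accumulate.

Transfect the new constructs in parallel, with the original pair alongside if the report is to show both vectors. Blot several dilutions of each lysate, correct unsaturated bands for loading, and divide the G6PC2 signal by the G6PC1 signal. Describe the pcDNA3.1D gap as vector-dependent, and use pJPA5 for the rest of the project.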